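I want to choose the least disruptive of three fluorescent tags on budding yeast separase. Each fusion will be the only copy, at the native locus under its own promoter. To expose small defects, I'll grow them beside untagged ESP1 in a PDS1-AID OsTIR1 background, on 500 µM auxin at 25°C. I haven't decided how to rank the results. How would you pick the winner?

Plasmid copy number, the common headache with fusions, doesn't arise at the native locus.

Think instead about your background, where a protein is turned down without being eliminated. Sensitive systems can respond strongly to what's left. Pichia colonies can give a fully dark blot for a secreted protein with no inducer, probably because slight expression builds up and saturates detection.

Your leftover is securin, perhaps 10–20% of normal, which is probably sufficient to get separase working but insufficient to control it. These cells can be sick from overactive separase, so choosing the best grower could select your most damaged fusion. That differs from pds1Δ, which can fare worse with either weaker or stronger alleles.

The evidence comes from phosphosite mutants, so establish the direction before ranking tags. Put centromeric wild-type ESP1 or empty vector into the untagged strain, and spot dilutions with and without auxin. If the extra copy impairs growth on auxin, better growth indicates lost activity and worse growth indicates gained activity. Then pick the fusion that most closely matches untagged ESP1.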